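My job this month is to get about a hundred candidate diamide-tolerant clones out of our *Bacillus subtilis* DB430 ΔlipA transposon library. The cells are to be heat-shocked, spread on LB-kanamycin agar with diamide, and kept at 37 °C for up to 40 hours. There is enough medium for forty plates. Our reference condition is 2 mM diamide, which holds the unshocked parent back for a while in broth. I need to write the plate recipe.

Each colony I pick will come from a lone heat-shocked cell that managed to grow on kanamycin and diamide together. Our reference figure comes from an unshocked population recovering in liquid, perhaps by using the diamide up. It won't serve for my recipe, since this library produces nothing on these plates within 40 hours even at 400 µM.

I should aim near 200 µM, where single colonies appear. I have little room below that, because 100 µM lets weak satellites through after about 16 hours.

I'll spend four plates on 0, 100, 200 and 400 µM, freshly poured, with the same library, heat shock, kanamycin and inoculum as the main run. I'll inspect them at 16, 24 and 40 hours, and add an intermediate dose if they go straight from crowded to bare.

Most picks won't beat the parent in broth, so all of them will need a liquid retest, where 2 mM does belong. The remaining medium gets poured at the concentration that gives me sparse, discrete colonies.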